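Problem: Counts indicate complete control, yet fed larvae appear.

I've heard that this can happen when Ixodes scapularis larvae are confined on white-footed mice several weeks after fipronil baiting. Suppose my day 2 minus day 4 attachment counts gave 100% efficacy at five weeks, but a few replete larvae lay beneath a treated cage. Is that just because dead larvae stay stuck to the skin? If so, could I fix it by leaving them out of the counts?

What happens: Subtraction misses completed meals in both groups, and it misses a greater fraction on treated mice. Under incomplete protection, expect it to add around 10 to 15 points to efficacy, which can produce a false 100%.

Why: Your explanation is probably part of it, though the cause has not been demonstrated. Dead larvae may hold the count up while late attachers or previously hidden larvae replace those that leave. Working from group means may also let increases on protected mice cancel departures from unprotected ones. Excluding the dead would still leave you guessing which larvae had fed.

Solution: Count replete larvae directly, which finds the survivors that subtraction overlooks. Give every treated and control mouse its own water moat, and search twice daily through day 4 and beyond if live larvae are feeding. Use 100 × (C − T) / C, where C and T are mean recoveries per control and treated mouse. For any run with attachment counts alone, drop the 100% claim and list completed feeding as unmeasured.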